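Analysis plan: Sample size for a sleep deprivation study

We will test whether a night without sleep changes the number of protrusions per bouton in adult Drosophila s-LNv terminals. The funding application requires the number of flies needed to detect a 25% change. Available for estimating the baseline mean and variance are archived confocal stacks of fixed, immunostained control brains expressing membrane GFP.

We will estimate both quantities from a new pilot in unfixed brains. Fixation strips s-LNv boutons of their abundant thin filopodia while sparing arbor shape, so the archive would understate the baseline and misrepresent its variance. In both pilot and main study, brains will be dissected singly in saline and their native fluorescence imaged immediately, provisionally within 15 minutes. Circadian time will be matched, as will membrane reporter dose and temperature, which may themselves affect remodelling. Blind counts will yield one filopodia-per-bouton value per brain for the power calculation.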